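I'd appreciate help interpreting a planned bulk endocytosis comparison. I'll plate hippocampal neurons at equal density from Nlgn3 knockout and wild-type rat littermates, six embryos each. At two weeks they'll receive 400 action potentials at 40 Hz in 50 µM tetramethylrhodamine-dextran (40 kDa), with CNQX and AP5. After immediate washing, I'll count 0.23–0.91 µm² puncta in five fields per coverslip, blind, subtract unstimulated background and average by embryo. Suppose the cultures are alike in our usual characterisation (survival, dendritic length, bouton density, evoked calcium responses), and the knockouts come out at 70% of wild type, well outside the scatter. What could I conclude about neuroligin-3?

Let's write down what a punctum represents. A 40 kDa dextran is largely excluded from single recycling vesicles but enters bulk endosomes, and 400 action potentials at 40 Hz is a suitable trigger for those. After subtracting unstimulated background, our count is roughly the number of terminals per field multiplied by the fraction that take up detectable dextran.

The first term deserves a look, because neuroligin-3 is a synaptic adhesion protein and losing it might leave fewer terminals. To explain the result, though, we would need about 30% fewer boutons per field. Plating, survival, dendritic length and bouton density are all alike, and a loss that large would hardly escape those measurements. We can set that explanation aside.

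Now we ask whether knockout terminals receive a weaker trigger. Matched calcium responses argue against poorer excitation, while CNQX and AP5 suppress differences in recurrent network activity. Vesicle fusion could still be reduced downstream of calcium, leaving less membrane to retrieve. Nothing here points to that, and it would be an explanation for reduced bulk endocytosis, so the observation would stand. A pHluorin measurement of exocytosis would help if we later want to locate the affected step.

We can reasonably conclude that neuroligin-3 is needed for the normal level of activity-dependent bulk endocytosis in these hippocampal cultures. The likeliest reading is that about 30% fewer terminals show detectable bulk uptake under this stimulus, with substantial uptake persisting without the protein. Because we counted puncta, that figure does not describe the amount of membrane retrieved per terminal. Whether neuroligin-3 acts across the synapse, as its mainly postsynaptic location suggests, or through terminal maturation is a question for follow-up work.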